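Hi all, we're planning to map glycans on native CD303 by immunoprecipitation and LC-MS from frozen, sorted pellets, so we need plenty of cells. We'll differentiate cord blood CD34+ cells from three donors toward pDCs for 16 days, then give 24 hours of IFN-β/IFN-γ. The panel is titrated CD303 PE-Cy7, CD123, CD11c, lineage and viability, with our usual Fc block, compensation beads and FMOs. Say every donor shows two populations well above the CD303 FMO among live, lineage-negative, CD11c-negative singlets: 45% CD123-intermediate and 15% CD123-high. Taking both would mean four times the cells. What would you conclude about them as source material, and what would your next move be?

Both populations exceed the CD303 FMO, so autofluorescence and spillover are unlikely explanations, provided each is compared at its own CD123 level. The viability and singlet gates largely remove dead cells and doublets. An FMO omits the conjugate, however, and cannot show what it binds when present.

That matters because cyanine tandems such as PE-Cy7 can bind myeloid cells through the dye, notably in association with CD64, which IFN-γ induces. Ordinary Fc block and titration do not reliably eliminate this. Excluding lineage-positive and CD11c-positive cells removes most mature monocytes, but a CD34-derived culture can contain immature myeloid cells that pass both gates. The CD123-high cells fit the expected pDC phenotype, while the intermediate cells could be less mature pDCs, other precursors, or cells with little actual CD303.

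Even genuine CD303 would not make the two fractions equivalent. Glycans depend on the processing enzymes of the cell making the protein, and those vary with lineage, maturation and cytokine response. Three quarters of the pooled cells would be CD123-intermediate. If they lack CD303, pooling adds background protein without adding target. If they express it, they could dominate the map with different glycoforms, which could not be assigned to their source after lysis. Agreement across three donors resolves neither risk, since all share the same culture conditions and reagent.

The CD123-high fraction is therefore the best-supported source, and four times the cells cannot yet be counted as four times the material. The next move is to sort and freeze the populations separately, then run a small immunoprecipitation with LC-MS for CD303 peptides on equal cell numbers from each. This tests for the protein independently of the dye and needs less material than glycan mapping. If CD303 is recovered from the high fraction but is scarce in the intermediate one, drop the intermediate cells and scale up the culture. If both yield useful amounts, map the intermediate fraction as its own sample, keeping the CD123-high cells as the pDC reference.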